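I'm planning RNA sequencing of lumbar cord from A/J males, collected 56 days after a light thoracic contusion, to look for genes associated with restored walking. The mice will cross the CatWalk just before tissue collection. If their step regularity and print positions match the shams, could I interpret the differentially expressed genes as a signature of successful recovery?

I could end up calling a signature of persistent injury "recovery". In A/J males at this stage, those two readouts are poor even in shams and can miss a lasting deficit. Time on four paws and time on girdle support, with just the front or hind pair down, do detect it.

Before labelling any samples, I'll compare both support measures with A/J shams, repeat the comparison with speed as a covariate, and check Basso locomotor scores. If a deficit remains, I'll analyse the tissue as coming from chronically impaired animals.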